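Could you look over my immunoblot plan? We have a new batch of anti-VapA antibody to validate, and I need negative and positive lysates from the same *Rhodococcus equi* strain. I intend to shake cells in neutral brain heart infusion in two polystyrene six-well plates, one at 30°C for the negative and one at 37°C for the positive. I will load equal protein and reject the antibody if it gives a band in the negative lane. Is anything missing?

Grow both cultures and their starters in glass. Plastics, including polystyrene, can turn vapA on at 30°C, so your negative could contain real VapA and make you reject a good antibody. Glass-grown cells should give no band at that temperature.

If you need plates, first compare several from each lot against glass at 30°C, matching fill and shaking. Keep only lots that agree within replicate scatter, and record their numbers. The effect's size in plates is unknown, and one passing lot does not vouch for the next.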